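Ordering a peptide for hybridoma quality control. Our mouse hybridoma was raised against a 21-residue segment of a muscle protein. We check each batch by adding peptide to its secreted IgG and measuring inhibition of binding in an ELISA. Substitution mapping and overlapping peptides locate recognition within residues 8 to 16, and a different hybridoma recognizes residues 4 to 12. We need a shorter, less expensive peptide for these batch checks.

The usual first choice is the mapped sequence with a residue or two on either side, and that is right here. Keeping four native upstream residues is a precaution for MHC class II presentation, where they can add severalfold to T cell potency. This assay measures direct antibody binding, with no MHC involved.

1. Order residues 7 to 17, which cover the mapped site while excluding much of the neighboring one.
2. Titrate it beside the original, and adopt it if the inhibition curves agree on repetition, confirming that the necessary antibody contacts remain.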